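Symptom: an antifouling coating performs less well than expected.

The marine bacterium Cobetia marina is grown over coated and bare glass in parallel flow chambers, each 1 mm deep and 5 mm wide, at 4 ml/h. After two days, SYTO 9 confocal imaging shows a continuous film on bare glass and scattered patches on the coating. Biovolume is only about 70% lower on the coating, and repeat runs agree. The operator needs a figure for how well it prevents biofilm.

Reporting 70% could understate the coating's performance. At a wall shear of roughly 1 mPa, cells that never attached can rest on the surface and be counted. They could make up much of the small signal on the coating, and would do so in every repeat.

To check, proceed as follows.

1. On spare bare-glass controls, raise the flow gradually. Select a rate and duration that remove drifting cells and leave a steady biomass without tearing the film. No standard setting exists.
2. Flush coated and bare chambers identically with complete medium at growth temperature, recording ml/h and time. Compare matching fields in transmitted light before and after.
3. Resume 4 ml/h and stain with SYTO 9 plus propidium iodide to reveal membrane-damaged cells.
4. Confirm that the control film is intact, then calculate the reduction as 1 − (retained biovolume on coating ÷ retained biovolume on glass).

Only patches that persist and are viable count as living biofilm. Fragile films may also detach, so include the unflushed observations if the coating is intended for nearly still water.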